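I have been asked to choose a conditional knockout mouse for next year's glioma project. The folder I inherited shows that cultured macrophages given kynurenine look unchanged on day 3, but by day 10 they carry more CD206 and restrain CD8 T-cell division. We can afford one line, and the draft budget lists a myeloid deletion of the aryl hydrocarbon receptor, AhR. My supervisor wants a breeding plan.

The choice of mouse depends on which molecule is acting, and these data don't establish that. Ten days gives macrophages time to make quinolinate from kynurenine. I could spend a year deleting the wrong receptor.

Before ordering, I'll culture cells with vehicle, 20 µM kynurenine or 20 µM quinolinate, each with or without UPF648, which inhibits kynurenine 3-monooxygenase. I'll read CD206 and suppression on days 6 and 10, starting near five T cells per macrophage so that controls barely suppress. Mass spectrometry must show that the inhibitor lowers quinolinate production.

If inhibition disables kynurenine but spares quinolinate, kynureninase becomes the better candidate for deletion. I'd also test our tumor cells separately and transfer their medium to macrophages, since the tumor may supply kynurenine while macrophages finish the job.

The proposed downstream route involves NMDA receptors, Foxo1 and PPARγ, but the receptor evidence is mostly pharmacological, so I'd want knockdown results before buying a receptor line. If kynurenine still works under a verified block, I'll test AhR and other metabolic branches. The breeding plan waits for this plate.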